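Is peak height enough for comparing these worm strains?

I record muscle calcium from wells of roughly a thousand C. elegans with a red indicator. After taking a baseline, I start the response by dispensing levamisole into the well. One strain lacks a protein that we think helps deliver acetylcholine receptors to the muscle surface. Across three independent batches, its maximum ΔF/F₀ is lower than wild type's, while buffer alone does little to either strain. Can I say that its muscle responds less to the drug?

Yes, peak height suits that claim.

It becomes unreliable when you stimulate the motor neurons and use muscle calcium to judge how much transmitter they release. Animals with severe loading or priming defects can produce an ordinary peak, probably through increased muscle excitability. To reveal them, you would photostimulate for around two minutes and look for early fading in traces scaled to their own maxima.

You are dispensing levamisole, which acts directly on the muscle's receptors. The stimulus comes from your pipette and does not rely on vesicle release. Scaling to the maximum would only remove the difference you are asking about.

Calculate (Fpeak − F₀)/F₀ for each well, subtract the matching buffer response, and compare strains with batch as the unit of replication. Keep dose, mixing and worm age the same, and record for long enough that both strains reach their maximum. Report the difference with its confidence interval. To attribute it to receptor delivery you will need separate evidence, such as surface labelling, since drug uptake could also differ.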